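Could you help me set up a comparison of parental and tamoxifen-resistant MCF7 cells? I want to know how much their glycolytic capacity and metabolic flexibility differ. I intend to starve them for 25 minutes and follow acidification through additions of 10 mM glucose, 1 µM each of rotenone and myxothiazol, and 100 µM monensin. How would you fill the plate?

Give each line extra wells fed only 2 mM glutamine, otherwise treated identically, and include cell-free blanks. With these drugs, sugarless MCF7 cells can register roughly a sixth of the glucose capacity despite routine corrections, so your figures could be inflated.

If those wells clearly top the blanks after monensin, calculate capacity and flexibility with and without each line's sugar-free value. The subtraction is unvalidated, so present both. Trust a difference that holds either way, and settle one that changes by comparing post-drug lactate release with proton production.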